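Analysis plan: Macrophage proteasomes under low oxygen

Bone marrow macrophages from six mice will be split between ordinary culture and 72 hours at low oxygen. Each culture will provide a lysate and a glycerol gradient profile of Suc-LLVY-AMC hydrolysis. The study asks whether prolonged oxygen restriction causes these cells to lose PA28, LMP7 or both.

Conclusions will be based on PA28β and LMP7 blots of all twelve unfractionated lysates, with loading-adjusted signals compared within each mouse. Hydrolysis alone would risk a false negative, because removing PA28α/β may scarcely affect the peak. LMP7 is replaced by β5, with conflicting accounts of weaker, equal or stronger hydrolysis and no known cause for the conflict.

Given this uneven record across labs, readers applying the plan should verify the response locally, as we will. Before analyzing samples, we will process replicates of wild-type macrophages and both knockouts under identical conditions. Their differences and variability will define any activity threshold and its direction.

The secondary endpoint will be total peak activity under low oxygen divided by that of the paired culture, at equal protein input. A ratio near one will not overrule a diminished band. A marked decline in both this ratio and PA28β will be treated as suggesting a further defect.

Positive findings will be checked against core α-subunit abundance. Unchanged PA28β will not be taken to exclude loss of PA28α alone or impaired docking.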